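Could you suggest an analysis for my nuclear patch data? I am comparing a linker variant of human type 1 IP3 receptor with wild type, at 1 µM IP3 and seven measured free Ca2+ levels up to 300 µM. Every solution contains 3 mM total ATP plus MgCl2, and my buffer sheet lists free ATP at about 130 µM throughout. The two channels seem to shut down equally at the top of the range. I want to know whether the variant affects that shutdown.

You can analyze these recordings as they stand. Millimolar ATP becomes a problem when enough of it is free to saturate the receptor, because that can conceal a loss of Ca2+ inhibition. In your solutions, magnesium binds most of it. The remaining 130 µM is near the half-maximal concentration for type 1, roughly 150 µM, so there is no saturation to correct.

1. Calculate open probability (Po) for each patch, and treat patches as your replicates.
2. Split each genotype's curve into its activating and inhibitory portions.
3. Fit each portion with Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p), which gives two plateaus (A1 and A2), a midpoint (K) and a slope (p).
4. Compare the inhibitory midpoints and high-Ca2+ plateaus, with confidence intervals, and check whether activation matches too.

Selectively weakened inhibition would leave activation alone while raising Po on the descending side. If the fits agree, as your impression suggests, write that the variant has no detectable effect on inhibition under these conditions.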